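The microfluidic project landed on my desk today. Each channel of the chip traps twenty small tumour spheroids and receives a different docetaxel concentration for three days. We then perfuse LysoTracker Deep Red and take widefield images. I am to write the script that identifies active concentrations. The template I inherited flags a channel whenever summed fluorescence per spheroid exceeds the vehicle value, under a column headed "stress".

I need to think about what that sum contains. On a chip, as in a well, Deep Red accumulates in each spheroid's living shell. A drug that stops growth leaves a smaller shell, and one that kills reduces it further. Arrested tissue may be a little brighter, but I should still expect less light overall. The template would therefore pass over the effective doses.

I will reverse the rule and label the column "relative viable tissue". The script will divide each background-corrected total by the vehicle average and fit a decline against log concentration. If there are two drops, each gets an EC50 at its own half-height. I will also export area and mean intensity, since small, intact, bright spheroids suggest arrest, whereas dim ones with caspase staining would suggest death.

Support for this readout comes from only a few drugs and lines, and I have no validation for our chip. I will ask for spheroids recovered from each channel to be assayed for ATP, and look for midpoints within about a factor of two.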